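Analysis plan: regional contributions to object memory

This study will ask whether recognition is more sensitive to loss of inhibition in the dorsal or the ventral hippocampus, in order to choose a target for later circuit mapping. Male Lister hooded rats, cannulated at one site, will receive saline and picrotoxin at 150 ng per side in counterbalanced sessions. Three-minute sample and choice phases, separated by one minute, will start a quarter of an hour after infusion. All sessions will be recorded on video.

**Comparability of sites.** A site-by-drug interaction alone will not determine the target, because the same dose leaves the two groups in different conditions. Dorsally, it lowers novelty preference with normal sampling and few signs. Ventrally, it reduces sampling and can produce wet dog shakes in a majority and seizures in roughly a tenth, without aversive stress. These signs occur 5–30 minutes after infusion, spanning the task.

**Preliminary check.** This is the main safeguard. As findings are not uniform across laboratories, we will pilot the ventral dose against saline, recording 30 minutes of shakes and convulsions, sample exploration, line crossings and preference. Signs or diminished sampling will prompt an attempt with less drug and matched sampling time. Every revised dose, including 100 ng, will face the same check. Loss of the deficit at a reduced dose will be treated as inconclusive.

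**Animals analysed.** Signs will be listed for all infused rats. We choose to exclude those that convulse or explore for fewer than 5 seconds in either phase. Among the remainder, we will test the association between shake counts and the drug-induced change in preference. Video cannot establish the absence of nonconvulsive seizures, which requires electrophysiology.

**Outcomes.** We will model (novel − familiar)/(novel + familiar) by site and treatment, with repeated measures on rats. Time at each object, sample exploration and crossings will be analysed likewise. Any difference in dose between sites will be stated with the interaction.

**Hippocampal dependence.** The brief delay does not make the task independent of the hippocampus, as dorsal muscimol at 500 ng per side impairs preference at one minute in these rats. We will verify this locally in a counterbalanced session.

**Decision.** A deficit without signs, reduced sampling or hyperactivity will count as probably genuine and qualify that site for mapping. A deficit accompanied by any of them will be reported as reduced novelty preference, with each listed, and will not be used to rank the sites on memory.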